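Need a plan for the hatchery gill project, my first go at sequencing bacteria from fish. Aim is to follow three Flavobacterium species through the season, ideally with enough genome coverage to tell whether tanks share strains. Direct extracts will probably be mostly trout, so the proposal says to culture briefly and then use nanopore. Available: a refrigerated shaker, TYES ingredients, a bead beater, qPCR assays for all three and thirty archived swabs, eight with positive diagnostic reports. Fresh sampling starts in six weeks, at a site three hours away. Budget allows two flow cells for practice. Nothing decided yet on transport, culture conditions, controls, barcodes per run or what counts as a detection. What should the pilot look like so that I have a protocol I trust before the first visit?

I'd track the species by direct qPCR and sequence isolates to compare tanks. Brief broth culture favours fast growers, and mixed strains are hard to resolve.

In weeks one and two, order reference strains and agar, then bead beat and test the eight positive swabs and eight others. They may no longer be viable, so use them for DNA.

In weeks three and four, spike fresh gill mucus with 100 to 100,000 cells per swab, including unspiked controls and extraction blanks. Hold paired swabs chilled for 0, 4 and 24 hours, one in DNA preservative and one in TYES. Plate dilutions on TYES agar at 15 and 25 °C for up to ten days. Try 1 µg/mL tobramycin alongside plain plates, since it can inhibit some targets. F. branchiophilum, if included, grows poorly and may remain qPCR only.

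In week five, barcode 12 to 16 qPCR-confirmed isolates, aiming for 50-fold coverage. Include one strain extracted twice to see how many differences are just error. Use the second flow cell in week six for a rehearsal or, if isolation fails, to compare direct extracts with enrichments of about 48 hours. Check that timing first by following each species by qPCR in broths from spiked swabs, since a target may peak after total growth levels off.

Define detection as duplicate positive wells with clean blanks, and retest anything below the level detected in 19 of 20 spikes. During the season, freeze three to five colonies per positive fish in 20% glycerol, because one gill can carry several strains.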